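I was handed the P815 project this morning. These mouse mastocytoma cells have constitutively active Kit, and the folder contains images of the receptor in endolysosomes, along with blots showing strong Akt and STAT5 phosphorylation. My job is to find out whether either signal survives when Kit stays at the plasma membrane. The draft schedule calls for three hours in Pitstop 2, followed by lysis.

Suppose I follow that schedule and phospho-Akt drops. I couldn't attribute it to location, because I might simply have less Kit. With clathrin pits closed, the mutant receptor appears to enter through rafts, pick up more ubiquitin and get destroyed within my three hours.

I therefore need both entrances shut from the start. I'll give 50 µM Pitstop 2 together with 1 µg/mL filipin, made fresh and shielded from light, and leave them on at 37 °C. Parallel wells will get DMSO or a single drug. Filipin alone should tell me what disturbing cholesterol does to signalling.

What would convince me that Kit was retained? I need to see it at the cell edge, and I need the mature 160 kDa band, divided by p85, to stay close to the DMSO value. Only then will I compare phospho-Akt and phospho-STAT5, each against its total.

I predict lower Akt phosphorylation with STAT5 spared, but that isn't established. Evidence for the rescue is thin and other labs' experience is mixed, so I'll verify it in our stock first.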